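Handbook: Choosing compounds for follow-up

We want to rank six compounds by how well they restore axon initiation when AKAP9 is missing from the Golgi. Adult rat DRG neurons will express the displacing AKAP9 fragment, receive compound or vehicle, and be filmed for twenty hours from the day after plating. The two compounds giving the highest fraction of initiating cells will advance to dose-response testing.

Twenty hours is long for this fragment, which reduces these neurons' long-term viability. Your ranking could reward survival instead of initiation.

1. Keep the fragment for short assays in healthy cells. Film CRISPR knockouts, confirming Golgi AKAP9 depletion by staining.
2. Include a non-targeting guide, since the plasmid could impair growth.
3. Score initiation among living neurons and tally deaths separately, so neither masks the other.
4. Track survival a day beyond filming. Losing Golgi AKAP9 may itself be harmful, so knockout might only defer death.
5. Rank compounds only if knockouts survive as well as controls.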